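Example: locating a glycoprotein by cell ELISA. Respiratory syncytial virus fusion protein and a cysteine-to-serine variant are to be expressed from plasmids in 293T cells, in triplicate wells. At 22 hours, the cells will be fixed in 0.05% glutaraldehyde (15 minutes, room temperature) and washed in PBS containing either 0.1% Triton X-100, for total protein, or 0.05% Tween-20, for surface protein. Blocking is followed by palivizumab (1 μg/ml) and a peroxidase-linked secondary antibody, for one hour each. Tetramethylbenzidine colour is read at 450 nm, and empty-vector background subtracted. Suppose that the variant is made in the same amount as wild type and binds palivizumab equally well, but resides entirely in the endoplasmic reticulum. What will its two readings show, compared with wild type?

Palivizumab recognises the fusion protein's ectodomain, which faces the medium when the protein is at the surface and faces the lumen when it is in the endoplasmic reticulum. To reach the variant, the antibodies must therefore cross both the plasma membrane and the reticulum membrane.

Triton X-100 at 0.1% opens both. Since the two proteins are equally abundant and bind palivizumab equally well, they should generate about the same colour in these wells.

Tween-20 is also a detergent, so could it expose internal protein in the surface wells? It can permeabilise fixed cells, but that use generally involves a sustained incubation at a severalfold higher concentration. It extracts membrane lipids much less effectively than Triton, and here it is only a 0.05% wash on lightly cross-linked cells. To erase the distinction, it would have to let whole antibodies through two membranes in a large share of the cells, which is unlikely. A few leaky cells may contribute a little signal, but this should be small beside that of wild type, which reaches the plasma membrane and is directly accessible. Subtracting the matching empty-vector wells removes nonspecific colour.

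The variant's total reading, with Triton, will therefore be about equal to wild type, while its surface reading, with Tween, will be far below wild type and close to background.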